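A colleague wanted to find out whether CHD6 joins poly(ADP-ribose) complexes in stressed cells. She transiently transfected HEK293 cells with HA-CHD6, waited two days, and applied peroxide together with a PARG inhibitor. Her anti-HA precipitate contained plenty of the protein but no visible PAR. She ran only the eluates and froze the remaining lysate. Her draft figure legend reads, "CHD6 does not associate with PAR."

The legend is premature, because nothing shows that these cells contained appreciable PAR. Raising CHD6 levels strongly reduces the polymer formed after peroxide, and the inhibitor cannot save what was never synthesized. The transfection itself may have emptied that lane.

The missing control is a total PAR blot comparing HA-CHD6 with tag-only cells, each treated for one hour with 5 µM PARG inhibitor, plus or minus 1 mM peroxide. Should induction prove weak in the CHD6 cells, repeating the precipitation will settle nothing.

She should then coat streptavidin-agarose with 50 µL of 10 µM biotin-PAR, block it with 80 µM biotin, and wash twice. Next she should tumble 5 µL of beads for two hours at 4°C with 2 mg of fresh, unstressed extract containing PARP and PARG inhibitors. The washed beads are eluted in hot SDS buffer and probed for HA beside the input. Biotin-only beads and an HA-tagged nonbinder such as GFP reveal stickiness, while HA-CHD4 shows that capture works. Selective recovery of CHD6 would establish association, possibly through a partner protein.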